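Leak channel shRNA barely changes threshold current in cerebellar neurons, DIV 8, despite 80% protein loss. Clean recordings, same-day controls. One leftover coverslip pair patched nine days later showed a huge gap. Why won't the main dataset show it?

My best bet is that DIV 8 is too early. In cerebellar granule cells, standing potassium leak grows with maturation and resting properties settle at about two weeks. Removing 80% of a small conductance does little, and same-day controls can't recover an effect that hasn't developed. Your DIV 17 pair fits that, although one pair needs replicating.

- If age is the reason, control input resistance should fall and blocker-sensitive leak should grow between those dates.
- Functional surface channels may outlast total protein. In that case, the leak will be substantial in both groups at DIV 8.
- Holding cells at a common voltage can mask the effect, so compare resting potentials too.

Timing may differ in your cultures, so pilot DIV 10, 14 and 18, looking for strong repetitive firing and stable resting potential and input resistance in controls. Then repeat the main comparison on that plateau, probably DIV 14 to 18, in at least three preps, with same-day scrambled controls. Knocking down late separates age from shRNA exposure time, and a second hairpin or rescue excludes slow toxicity.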